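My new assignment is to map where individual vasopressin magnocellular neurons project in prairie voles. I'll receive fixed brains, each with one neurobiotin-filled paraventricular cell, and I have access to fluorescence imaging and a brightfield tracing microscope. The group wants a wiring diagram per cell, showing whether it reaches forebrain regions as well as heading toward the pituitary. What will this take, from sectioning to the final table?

I could follow one axon and its branches, but that assumes all output leaves through one origin. In male rats, this cell type can send several axon-like processes from the soma or proximal dendrites. That isn't established in voles, so I'll examine every process before naming it.

1. I'll cut serial 70 μm sections and screen alternate ones outward with fluorescent streptavidin at 1:1000 until the label ends, noting the rostrocaudal span.

2. I'll finish all fluorescence imaging, including vasopressin and vesicular glutamate transporter 2 (vGluT2).

3. I'll convert those sections with biotinylated peroxidase alone at 1:100 overnight, complete avidin-biotin complex at 1:100 for an hour, then 0.05% diaminobenzidine with 0.01% hydrogen peroxide. The intervening sections get freeze-thawing, peroxidase labeling, and development with diaminobenzidine and glucose oxidase.

4. I'll align sections by vessels, ventricles and tracts, and follow each process from its origin at 100×. This deserves most of my time, since anything dismissed early as dendrite drops out of the map.

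5. I'll classify by the entire path. Main axons head for the pituitary, and their branches are collaterals. Separately arising processes count as axon-like if they go far at an even caliber, branch widely as fine strings of beads, or contain vGluT2. I'll also look for strong, granular vasopressin staining. Other short beaded processes stay ambiguous, apart from ordinary dendrites.

6. I'll search the suprachiasmatic nucleus, preoptic area, amygdala and lateral habenula for continuous tubes, ignoring dots of endogenous biotin. Isolated fragments stay unassigned. Where a fiber disappears at a tract, I'll look along and beyond it and draw any bridge as inferred.

7. I'll score two or more qualifying, gap-free origins as multiple, and a single one as one detected. With none, or without continuous tracing, the number is unresolved.

Each diagram will say "axon-like" unless I confirm separate initial segments. Its table will give fill extent, plus origins and branch points per class, with and without ambiguous processes.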